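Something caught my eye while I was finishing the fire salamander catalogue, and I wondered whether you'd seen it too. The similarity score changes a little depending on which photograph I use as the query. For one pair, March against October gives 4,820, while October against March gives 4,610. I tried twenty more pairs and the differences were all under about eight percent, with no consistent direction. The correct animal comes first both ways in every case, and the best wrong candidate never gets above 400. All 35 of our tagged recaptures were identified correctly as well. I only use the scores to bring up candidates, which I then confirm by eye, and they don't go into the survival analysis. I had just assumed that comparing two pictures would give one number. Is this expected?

Yes, that's expected, and nothing in your results suggests a problem. Many matching programs take each distinctive feature in the query and search for its closest counterparts in the catalogue. The two photographs yield slightly different sets of features, so reversing the search gives a slightly different total.

Your differences are under eight percent, while that example pair scores more than ten times the best wrong candidate. With all 35 tagged recaptures identified and every match confirmed by eye, there's no need to run both directions or average them. Carry on using each new photograph as the query, and note that and the software version in your methods.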